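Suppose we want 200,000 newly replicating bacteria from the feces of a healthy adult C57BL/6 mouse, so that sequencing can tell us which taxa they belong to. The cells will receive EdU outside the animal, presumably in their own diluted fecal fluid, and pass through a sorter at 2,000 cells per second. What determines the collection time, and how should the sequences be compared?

A cell becomes positive only if it replicates and incorporates EdU during incubation. The labeled fraction is therefore estimated as f = (positive events − clicked no-EdU background) ÷ all DNA-stained cells, using matched cell counts.

At event rate r and recovery q, positives accumulate at f × r × q, assuming these stay steady. Collecting N cells thus takes N ÷ (f × r × q). Supposing half are recovered, our sort takes 200 ÷ f seconds.

In diluted fecal supernatant alone, f is essentially zero, so no practical sort suffices. Mixing the supernatant 1:1 with reduced BHI raises f nearly to its pure-broth value. Use that mixture anaerobically, with 20 µM EdU for three hours at 37°C.

Next, a taxon's share of the positives equals its share of the incubated community multiplied by its own labeled fraction over f, assuming unbiased recovery and sequencing. Dividing by its incubated share isolates relative labeling, whereas dividing by its starting share mixes in compositional change. A zero can still come from a taxon that replicates without labeling.

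We therefore measure f in the mixture, book accordingly, and use the incubated community as the denominator.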